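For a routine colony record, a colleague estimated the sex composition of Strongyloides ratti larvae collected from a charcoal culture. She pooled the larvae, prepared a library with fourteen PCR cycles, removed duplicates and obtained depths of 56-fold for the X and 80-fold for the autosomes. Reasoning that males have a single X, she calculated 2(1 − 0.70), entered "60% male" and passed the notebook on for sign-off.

This entry should wait, because females alone could produce these depths. After amplification, XX S. ratti can give a ratio around 0.7, which is attributed to their X having roughly two percentage points less GC than the already AT-rich autosomes.

That figure is weakly established and other laboratories' results vary, so she should check it. She needs replicate libraries of all-female infective larvae with the same input, polymerase, fourteen cycles, platform and filtering. Their mean ratio, b, gives the male fraction as 2(1 − 0.70/b), assuming equal DNA contributions. Meanwhile, the record should read "males not demonstrated".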